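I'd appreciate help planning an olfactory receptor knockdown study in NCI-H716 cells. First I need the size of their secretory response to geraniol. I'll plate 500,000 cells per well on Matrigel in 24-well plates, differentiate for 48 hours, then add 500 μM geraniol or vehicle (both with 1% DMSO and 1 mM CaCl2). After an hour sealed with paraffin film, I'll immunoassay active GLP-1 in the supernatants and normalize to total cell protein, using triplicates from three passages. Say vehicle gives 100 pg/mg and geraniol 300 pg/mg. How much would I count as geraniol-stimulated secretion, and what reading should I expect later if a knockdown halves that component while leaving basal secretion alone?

Count 200 pg/mg as geraniol-stimulated secretion, and expect a total reading of about 200 pg/mg after the knockdown.

The stimulated component is 300 minus the basal 100. Halving it leaves 100 on top of the unchanged basal 100, so the response falls from threefold to twofold over vehicle.

Because geraniol is lipophilic, leakage from damaged cells is worth a thought, but it would require membranes to fail within the hour. Rapid lysis generally takes millimolar concentrations, while growth inhibition at a few hundred micromolar develops over a day or more. One hour at 500 μM is therefore unlikely to explain the rise, and the DMSO is matched in both groups.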